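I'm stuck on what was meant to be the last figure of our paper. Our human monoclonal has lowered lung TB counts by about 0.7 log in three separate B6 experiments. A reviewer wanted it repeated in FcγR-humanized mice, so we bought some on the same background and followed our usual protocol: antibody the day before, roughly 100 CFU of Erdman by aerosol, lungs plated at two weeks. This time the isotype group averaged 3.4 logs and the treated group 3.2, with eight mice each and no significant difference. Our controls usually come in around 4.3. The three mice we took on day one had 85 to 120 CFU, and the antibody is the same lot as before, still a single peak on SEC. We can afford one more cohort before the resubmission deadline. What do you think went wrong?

My best bet is that two weeks was too early for this strain. Despite the B6 background, FcγR-humanized mice can carry fewer lung bacteria at two weeks and catch up by about four, for reasons that aren't understood. Your day-one counts and SEC argue against the challenge or antibody being at fault, yet controls were 0.9 log low, below where your treated B6 mice normally end up. That may leave little growth for the antibody to prevent.

I'd spend the last cohort on a day 21 harvest, with 10 to 12 mice per arm, dosed the day before challenge and again on day 10. The best day isn't established, but three weeks gives control burdens time to rise and precedes the anti-human IgG response, which usually takes four to five weeks. If possible, include B6 isotype and treated groups in the same run, taken at two weeks, as your positive control.

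The next possibility is faster antibody clearance in these mice, although that wouldn't explain the low controls. Compare human IgG in any saved sera from both strains, and redose weekly if it is clearing faster. Also match age and sex, and acclimatize the mice for a couple of weeks, since supplier and microbiota differences can shift burden.

If controls reach at least your usual burden with good antibody levels and there's still no effect, protection may really differ with human receptors. I'd then report the effect with its confidence interval and narrow the claim. Ask the editor for an extension now, allowing three to four weeks for plates.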